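Can blocking a calcium channel let more calcium into a neuron? It can. In some dendrites, N-type calcium channels activate potassium channels that end the voltage spike. Block them, and the spike lasts longer, admitting extra calcium by other routes. Generally, the difference a drug makes includes every process it disturbs, whether we intended that or not.

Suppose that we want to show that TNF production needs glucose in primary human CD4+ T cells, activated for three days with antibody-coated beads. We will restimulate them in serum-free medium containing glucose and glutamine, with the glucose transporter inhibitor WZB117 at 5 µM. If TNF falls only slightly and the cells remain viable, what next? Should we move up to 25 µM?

A bigger difference would be no easier to assign. The transporter is our calcium channel, TNF our calcium signal, and respiration, like the spike, the thing we trust to carry on. In the neuron, the second effect hides the target's contribution. Here it could enlarge it, making an energy shortage of mixed origin look like a need for glucose. And since this effect is probably off-target, we may escape it by dropping the drug.

WZB117 can lower these cells' oxygen consumption from 1 µM upward, whereas complete glycolytic block requires roughly 100 µM. Neither of our doses can be presumed selective. Other laboratories' results are mixed, so the next experiment is a titration: vehicle and 1, 5, 12.5, 25, 50 and 100 µM. Follow respiration for 25 minutes in glucose-free medium with glutamine, then add 1 g/L glucose and follow acidification. If, as is likely, no dose strongly suppresses glycolysis while preserving respiration and viability, test TNF by removing and restoring glucose.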